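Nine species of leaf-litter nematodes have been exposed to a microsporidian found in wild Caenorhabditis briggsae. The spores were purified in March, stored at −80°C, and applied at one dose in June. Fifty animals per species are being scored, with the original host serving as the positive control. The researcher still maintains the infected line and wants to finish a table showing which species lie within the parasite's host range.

A table that labels every zero a non-host could make the range too narrow. To see why, let m be the mean number of successful invasions per animal with fresh spores, and let f be the fraction of activity surviving storage. If invasions are independent, the infected fraction is 1 − exp(−fm).

Where m is large, as expected in C. briggsae, this fraction stays high despite a substantial loss. Where m is small, the expected count among fifty animals is about 50fm, which can drop below one. A successful control is therefore compatible with a missed host.

Since a zero cannot separate small f from small m, remove storage from the experiment. Keep the positives, and repeat every negative with spores purified from the live line and plated that day, never frozen. Include two strains per species, a higher dose, and permissive and spore-free controls. Score after 72 hours at 23°C, rechecking negatives at 120 hours.

List species infected only by fresh spores as weakly susceptible, and persistent zeros as no infection detected. The model is illustrative and the loss has barely been studied, so check it by assaying one preparation before and after storage on the least susceptible host.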